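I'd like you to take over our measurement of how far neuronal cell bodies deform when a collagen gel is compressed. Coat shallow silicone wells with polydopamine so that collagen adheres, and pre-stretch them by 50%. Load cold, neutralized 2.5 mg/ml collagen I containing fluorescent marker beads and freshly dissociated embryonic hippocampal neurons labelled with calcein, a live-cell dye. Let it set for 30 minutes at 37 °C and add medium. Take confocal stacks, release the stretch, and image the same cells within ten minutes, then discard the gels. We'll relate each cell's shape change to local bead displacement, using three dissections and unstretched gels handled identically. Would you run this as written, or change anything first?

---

Releasing a 50% pre-stretch shortens the well by one third, which is a large compression for a soft collagen gel. The first question is whether that strain reaches the cells. The gel could slip, but polydopamine is there to anchor it, and the beads report the deformation actually delivered. Fibre buckling and uneven strain are covered in the same way, since each cell is compared with its own surroundings.

Freshly dissociated neurons will have few processes and immature attachments, so they may deform less than the matrix around them. That would be a result of the measurement, whose stated subject is the cell body, and rounded cells make outlines easier to follow. Delayed injury or poor long-term growth cannot matter much when gels are discarded within minutes of release, and calcein identifies the cells that are alive at the outset.

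Polydopamine absorbs light and can quench nearby fluorophores, but quenching acts very close to the coating, whereas the cells and beads are spread through the gel. Some neurons may settle while the cold collagen warms, although confocal stacks show their depth and the local beads still give their strain. Neutralized collagen at this concentration ordinarily sets within 30 minutes at 37 °C in a shallow well.

Water loss and relaxation could change the gel after release. However, cells and beads are recorded in the same stacks, so their deformations refer to the same moment, some minutes into compression. Finding the same cells again after a large displacement takes care, but the well's movement is predictable and neighbouring cells and beads provide landmarks. Spontaneous shape change, bleaching and handling effects will appear in the identically treated unstretched gels, and three dissections give reasonable biological replication for a descriptive mechanical measurement.

None of these possibilities survives as a reason to alter the design, and confidence is fairly high that it will show how far these cell bodies deform for a given local strain. The protocol should be run as written.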